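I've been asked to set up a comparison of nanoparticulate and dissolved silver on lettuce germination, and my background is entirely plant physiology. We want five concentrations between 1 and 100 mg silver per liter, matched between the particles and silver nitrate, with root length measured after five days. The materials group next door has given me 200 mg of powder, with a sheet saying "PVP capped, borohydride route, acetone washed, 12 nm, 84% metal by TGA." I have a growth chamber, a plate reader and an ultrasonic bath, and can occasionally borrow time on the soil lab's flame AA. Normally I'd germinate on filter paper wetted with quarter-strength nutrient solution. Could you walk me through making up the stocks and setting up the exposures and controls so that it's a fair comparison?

Match the treatments on measured silver, and use deionized water instead of nutrient solution, whose chloride precipitates silver and whose salts aggregate particles. Seed reserves will cover five days.

1. Treat the 84% as an upper limit: borohydride leaves sodium borate, which can survive acetone washing and counts as metal in TGA. For roughly 200 mg/L silver, allow extra and disperse 30 mg of powder in 100 mL of water. Bath sonicate for 15 minutes, keeping it cool. Separately, dissolve 31.5 mg of silver nitrate in 100 mL. Keep both dark.
2. Measure both by flame AA, digesting the particles in nitric acid first. If sediment forms, decant and assay the suspension you will actually use.
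3. Using the AA values, dilute to 1, 3, 10, 30 and 100 mg/L on sowing day.
4. Use 4 mL per 9 cm dish, one filter paper and 20 seeds, with four dishes per treatment. Seal, randomize and incubate at 20 °C, in darkness if your cultivar allows.
5. Include water, PVP at about 19 mg/L and potassium nitrate at 0.93 mM, matching the top doses. Ask next door for the same PVP and a 3 kDa ultrafiltrate of your top particle dose, which tests its dissolved fraction, including any borate. If that inhibits roots, have its boron measured before blaming dissolved silver.
6. Scan spare suspensions on days zero and five. A fading or broadening peak near 400 nm signals particle loss or aggregation.

Photograph the roots for measurement, and treat each dish as one replicate. Paper binds silver, so pilot the nitrate series first and switch to plastic mesh if inhibition is unexpectedly weak.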